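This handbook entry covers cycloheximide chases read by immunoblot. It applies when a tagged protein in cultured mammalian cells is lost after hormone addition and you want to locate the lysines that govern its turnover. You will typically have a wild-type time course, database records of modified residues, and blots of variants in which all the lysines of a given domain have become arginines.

A band can decay normally despite carrying a stabilizing substitution, because additional substitutions can override it. The evidence is limited and comes from imaging, so check your own protein.

1. Keep domains whose variants decayed under consideration, since those results may be false negatives.
2. Choose their lysines with recorded ubiquitination, as these are the strongest leads.
3. Replace them individually or a few together, to limit interference.
4. Blot untreated samples beside wild type, equally loaded. Normalizing each chase to its own start hides low abundance, though normal abundance guarantees nothing.
5. Repeat the chase to identify variants that last.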